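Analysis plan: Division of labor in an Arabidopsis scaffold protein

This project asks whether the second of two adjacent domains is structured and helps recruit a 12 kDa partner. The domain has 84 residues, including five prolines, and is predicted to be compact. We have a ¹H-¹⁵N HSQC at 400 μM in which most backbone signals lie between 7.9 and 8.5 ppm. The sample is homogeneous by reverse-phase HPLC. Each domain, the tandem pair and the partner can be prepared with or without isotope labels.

We will record the HSQC again, dilute and with CHAPS, before classifying the domain. Linewidths of rigid residues rise roughly with particle mass, so aggregation could hide a folded core while leaving mobile segments visible. Reverse-phase HPLC normally breaks up noncovalent assemblies and cannot exclude this.

1. We will compare the backbone peak count with the expected 84 − 5 − 1 = 78. A large deficit will suggest broadening, allowing for overlap.

2. An aliquot will be diluted to about 20 μM. Signal-to-noise follows concentration times the square root of the scan number, so we will book long acquisitions and examine low contours.

3. The dilute sample will receive 2, 5 and then 10 mM CHAPS at unchanged pH and temperature. We will tally dispersed and total peaks each time and adopt the mildest condition approaching 78. These settings have little evidence behind them and may need adjusting.

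4. If many dispersed peaks emerge, we will retain the preparation and report it as probably folded and prone to aggregation. Persistent strong central peaks may reflect remaining aggregates. Light scattering will provide a separate check on size.

5. If close to 78 sharp peaks stay clustered throughout, we will favor disorder and examine boundaries, missing cofactors and any disulfides. Even good dispersion would not establish native disulfide pairing.

6. Since CHAPS may interfere with recruitment, a negative result in it will count as inconclusive. We will mix ¹⁵N-labeled partner with a slight excess of unlabeled domain in detergent-free buffer and measure both shifts and intensities, because attachment to an aggregate can erase signals. A nonbinding domain will serve as the control.

7. Aggregates can also stick nonspecifically, so we will compare the partner's affinity for the tandem pair with its affinity for the first domain alone before assigning the second a role.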